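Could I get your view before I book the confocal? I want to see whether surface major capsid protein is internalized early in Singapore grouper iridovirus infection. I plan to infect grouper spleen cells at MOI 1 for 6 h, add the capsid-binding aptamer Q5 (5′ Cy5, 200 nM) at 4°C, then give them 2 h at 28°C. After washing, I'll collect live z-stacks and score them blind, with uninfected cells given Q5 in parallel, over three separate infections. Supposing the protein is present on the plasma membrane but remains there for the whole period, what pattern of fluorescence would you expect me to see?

At 4°C, Q5 should bind whatever capsid protein is exposed, and a folded DNA aptamer won't cross an intact membrane by itself. Warming restarts endocytosis, but if the protein stays put, so does the aptamer bound to it.

I do wonder whether infected cells could take up Cy5-DNA independently of the protein and look as though they had internalized it. Leakiness would require damaged membranes, and six to eight hours at MOI 1 is early for widespread lysis. The occasional dead cell should be recognisable by its diffuse filling. Bulk uptake will happen if free Q5 remains during warming, but 200 nM is only about 120 molecules per femtolitre, roughly one per small endosome and some tens per macropinosome. Even if infection increased that uptake severalfold, it should be faint beside a well-labelled surface. General dye stickiness would also show up in your uninfected cells. So I wouldn't expect these routes to change the dominant pattern.

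When scoring, use the middle slices, since the top and bottom membranes can look like interior signal in a projection, particularly in flat cells.

I'd expect a smooth or patchy Cy5 rim outlining the infected cells, with a largely dark cytoplasm and nucleus and at most a few faint internal specks. Some cells will be unlabelled because MOI 1 won't infect them all, and the uninfected controls should stay near background.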